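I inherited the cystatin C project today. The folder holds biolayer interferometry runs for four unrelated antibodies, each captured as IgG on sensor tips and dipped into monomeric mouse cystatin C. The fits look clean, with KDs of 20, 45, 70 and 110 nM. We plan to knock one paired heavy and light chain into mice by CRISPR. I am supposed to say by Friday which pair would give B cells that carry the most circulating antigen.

What catches my eye is that every curve comes from IgG on a tip, while my question concerns receptors in a membrane. Interferometry shares that gap with SPR. A severalfold lead can reverse on B cells, and neither monomeric antigen nor matched expression rules that out. The evidence is slim, comes from insulin antibodies, and may partly reflect measurement error. I cannot apply a correction factor or assume that membranes always help. Friday's answer will have to be this plan.

First, I will express all four pairs and a nonbinder as membrane immunoglobulin in B cells lacking their own receptor. I will stain surface immunoglobulin with a Fab to avoid crosslinking, and compare cells within one narrow window of expression.

Next comes the measurement that matters most. I will titrate singly biotinylated mouse cystatin C from below physiological levels to saturation. I will repeat with unlabeled protein and a noncompeting detection antibody, keeping the washes fast and timing them identically. After subtracting background, I will divide each signal by that clone's plateau. This occupancy reflects what the cells both bind and keep.

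Then I will load labeled antigen, add excess unlabeled competitor, and fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

I will rank on occupancy near the circulating concentration, with half-life as support. If the 70 nM clone wins there, it gets the knock-in.

To check function, I will preload low-nanomolar biotinylated antigen, crosslink with avidin, and record calcium, with anti-IgM as the positive control. I will not rank on responses to huge soluble doses, which need not track capture.

Finally, before ordering any mice made, I will transfer cells into our intended strain. About a week later I will stain spleen and lymph nodes for bound endogenous antigen, since capture can depend on the host.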